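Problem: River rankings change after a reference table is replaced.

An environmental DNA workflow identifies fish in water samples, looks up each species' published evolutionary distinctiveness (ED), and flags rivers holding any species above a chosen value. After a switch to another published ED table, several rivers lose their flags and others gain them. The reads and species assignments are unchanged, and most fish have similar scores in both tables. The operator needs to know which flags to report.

Check whether the fish responsible were absent from either source phylogeny and had their scores imputed. Averaging relatives' ED tends to overshoot, and sharing it out tends to undershoot, even where tree-derived values remain sound. Choosing the newer table therefore settles little. Recompute median ED across complete dated trees, with missing fish placed by taxonomy. Otherwise, leave affected flags unresolved pending independent evidence. A split from the closest living relative older than your threshold justifies a flag. Reported biases vary, so verify their direction against recalculated values for your fish.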